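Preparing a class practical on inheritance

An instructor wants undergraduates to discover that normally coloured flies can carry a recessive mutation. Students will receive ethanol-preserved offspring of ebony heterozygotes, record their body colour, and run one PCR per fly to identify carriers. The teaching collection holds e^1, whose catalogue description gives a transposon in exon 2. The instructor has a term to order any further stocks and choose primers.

The natural first choice is a primer pair spanning the catalogued transposon. Yet even dark e^1 flies can give a wild-type-sized band there, leaving carriers undetectable. Because outcomes vary among laboratories, check dark homozygotes and abandon that assay if this band appears.

Order e^11 instead, an allele with a deletion of about 500 bp and no detectable Ebony protein despite raised mRNA. Locate the deletion and design flanking primers giving, for example, 850 bp from wild type and about 350 bp from mutants. Before class, confirm that preserved, known carriers show both bands.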